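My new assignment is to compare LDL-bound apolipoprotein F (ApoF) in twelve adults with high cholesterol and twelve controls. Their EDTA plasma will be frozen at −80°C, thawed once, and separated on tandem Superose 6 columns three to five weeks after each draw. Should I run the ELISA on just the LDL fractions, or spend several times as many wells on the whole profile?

There's a wait before measurement, and unstabilised specimens can lose the very thing being sought. I remember that thawed, unfixed brain digests itself during warm staining, leaving few neurons to see. The risk with frozen plasma is that ApoF migrates off LDL into a 96 kDa peak, which must then be added back to avoid an underestimate.

But that takes months. The profile holds for at least two months at −80°C and tolerates several thaws. Five weeks and one thaw are comfortably inside those limits, so no correction is needed. I'll locate LDL by cholesterol and assay just the fractions spanning that peak.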